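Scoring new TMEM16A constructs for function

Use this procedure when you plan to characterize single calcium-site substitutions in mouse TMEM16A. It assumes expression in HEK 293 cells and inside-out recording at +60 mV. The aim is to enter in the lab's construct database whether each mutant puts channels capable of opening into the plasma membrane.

1. Apply high calcium first. Most single mutants respond, and those need no further activator.
2. Withhold judgment on a flat trace. Functional D734R channels stay closed in 10 mM calcium. Strontium is no safeguard, since 10 mM fails on D734R, D734C and D734A.
3. Give every silent mutant 10 mM CdCl₂ on the cytoplasmic face at +60 mV. This step matters most, because cadmium opens all three of those mutants well, despite having about a thousandth of calcium's potency on wildtype.
4. Use 140 mM NaCl and 10 mM HEPES, pH 7.2, as the vehicle, and omit chelators. You need millimolar free cadmium, as even wildtype responds poorly to 100 µM.
5. Wash out, and run an untransfected patch. These checks guard against mistaking leak or native currents for TMEM16A.
6. Record the outcome. Enter a mutant silent in both calcium and cadmium as unresolved, since mutations can reduce cadmium sensitivity too. Enter one with a reversible, transfection-dependent cadmium current as forming working channels.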